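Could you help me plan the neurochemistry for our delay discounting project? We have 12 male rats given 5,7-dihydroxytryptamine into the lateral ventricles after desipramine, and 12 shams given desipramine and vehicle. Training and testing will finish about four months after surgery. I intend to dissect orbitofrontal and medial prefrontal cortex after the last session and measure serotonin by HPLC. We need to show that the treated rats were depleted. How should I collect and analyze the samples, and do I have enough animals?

Your plan to assay at the end is suitable. A four-month wait causes trouble when 5,7-DHT is infused directly into cortex. That route largely spares raphe cell bodies, and orbitofrontal serotonin can return to sham levels in about three months, so verification needs a separate, earlier cohort. You infused into the ventricles, which also damages cell bodies. Expect a lasting loss of roughly four fifths or more, and use the rats you already have.

1. Check the sample size. For 80% power at a two-sided alpha of 0.05, each group needs about 16 × (SD/difference)² + 1 rats. Assuming an SD of 30 percentage points and an 80-point deficit, this rounds up to four. Substitute your laboratory's SD, but twelve should leave room for losses.

2. Collect brains soon after the final session, alternating treated rats and shams so that time of day does not differ between groups. Record each rat's interval since surgery.

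3. Dissect both regions on a cold plate using consistent landmarks. Weigh and freeze the samples promptly, and store them at −80 °C to limit degradation.

4. Run both groups in every HPLC batch, with standards. Measure noradrenaline and dopamine alongside serotonin to check selectivity.

5. Compare raw concentrations with shams for each region, for example with Welch's t test. Do not use neighboring cortex as the baseline, because ventricular infusion depletes serotonin widely.

6. Report the differences with confidence intervals, give percentages of sham for readability, and plot individual values. If a treated rat looks normal, check its sample and surgical record, since a missed infusion is plausible.

A large, selective deficit in these terminal samples is the verification you need, and there is no reason to add an early cohort.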